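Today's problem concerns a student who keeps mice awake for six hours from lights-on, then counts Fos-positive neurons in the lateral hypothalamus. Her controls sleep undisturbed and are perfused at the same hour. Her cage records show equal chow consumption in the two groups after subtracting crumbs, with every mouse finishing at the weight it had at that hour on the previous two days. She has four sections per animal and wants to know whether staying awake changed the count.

Before we choose a test, ask whether these neurons might be responding to food. Mice kept up through the morning can shed around 5% of their weight with chow in reach, and they may also eat far more than sleepers do. Weight loss would call for a fasted group allowed to sleep, or for supplemental food. Extra eating would call for matched intake. Laboratories differ in what they see, which is why you should check your own animals.

Now look at her records. The groups ate the same amount, and each mouse held its usual weight for that time of day. There is neither a feeding difference nor a weight loss for an additional group to match. Fasting some controls would only introduce a deficit that her deprived mice show no sign of having.

So she goes ahead with the ordinary comparison. She counts blind to treatment, averages the four sections to get one value per mouse, and compares the two groups with Welch's t-test. She reports the difference and its confidence interval, noting as usual that keeping animals awake can also stress them.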